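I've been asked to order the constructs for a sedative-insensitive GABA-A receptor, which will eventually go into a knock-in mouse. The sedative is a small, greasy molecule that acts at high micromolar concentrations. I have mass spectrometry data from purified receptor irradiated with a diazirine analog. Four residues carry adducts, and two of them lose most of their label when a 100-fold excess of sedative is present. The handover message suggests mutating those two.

The mouse depends on finding every pocket that matters, so can I really drop the other two residues? I can't. A weak sedative may fail to displace a tighter probe, or may fit beside it. Protection promotes the first pair and leaves the second unresolved. Evidence for such misses is thin, so I'll check our own sites.

I need labeling at 3, 10, 30 and 100 μM probe, expressed for each peptide as labeled area over labeled plus unlabeled area. I'm looking for early plateaus, since curve height also reflects chemistry. Then I'll replicate the competition with the least probe we can measure.

Protected sites that saturate early go first. Reproducible unprotected ones that saturate early go second, and earn constructs if structural or functional evidence supports a pocket. Straight lines go last, and I'll demote anything in a domain the drug response doesn't need.

Nor should I just mutate the adducted residues, which may sit one or two helical turns from the pocket. I'll dock both molecules into the drug-stabilized conformation and pick lining residues. We'll record baseline gating and drug response, and if sensitivity remains, I'll return to the second group before anyone makes a mouse.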